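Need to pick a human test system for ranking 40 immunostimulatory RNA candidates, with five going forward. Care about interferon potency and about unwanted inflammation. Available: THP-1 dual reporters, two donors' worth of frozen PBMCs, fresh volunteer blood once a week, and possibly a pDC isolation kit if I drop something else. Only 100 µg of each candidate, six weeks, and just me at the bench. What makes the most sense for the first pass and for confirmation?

I'd screen all 40 in PBMCs, then confirm the best ten in fresh donors. PBMCs contain both pDCs for TLR7-driven interferon and monocytes for TLR8-driven inflammation. THP-1 reporters represent TLR7 poorly and could lose your best candidates. Skip the pDC kit, since purification removes the inflammatory cells you need to assess.

1. In week 1, pilot both frozen donors and fix the delivery conditions. Use about 200,000 cells in 200 µL per well and your intended formulation if available. Otherwise, use DOTAP for TLR7/8 ligands or a Lipofectamine-type reagent for RIG-I ligands. Include medium, carrier alone, inactive RNA, a benchmark RNA and R848. Add CpG-A to check that pDC function survived freezing.
2. In weeks 2 and 3, test all candidates at 0.04, 0.2 and 1 µg/mL in duplicate, adjusted to your pilot. This takes under 2 µg each before pipetting losses, but about 60 million viable cells per donor with controls. If cells are short or respond poorly, isolate PBMCs from the weekly blood. Measure IFN-α, TNF, IL-6 and viability at 20 to 24 hours.
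3. In weeks 4 and 5, run six- to eight-point curves on the top ten in fresh PBMCs from at least four new donors if possible, adding IL-1β and IFN-β. Test the leaders in whole blood too, which captures plasma and neutrophil effects, although unprotected RNA degrades quickly there. In short stimulations of citrate (ACD) blood, a TLR8 RNA agonist can give mainly inflammation with little interferon, even when R848 induces it. This may not hold for your formulation or timing, so compare your benchmark RNA in blood and PBMCs from the same donor, alongside R848, before dropping a candidate on its blood result.
4. Keep week 6 for repeats and selection.

Normalize to the benchmark on each plate, and rank on the dose needed to reach a set interferon level and the inflammation at that dose. A simple ratio can flatter nearly inactive candidates, and a full curve matters because responses can fall at high doses.

If these are all RIG-I or MDA5 agonists, THP-1 becomes a reasonable, cheaper first pass, with the same primary-cell confirmation.

Aliquot the RNA on day one, check finalists for endotoxin, and freeze spare supernatant so an off-scale ELISA doesn't cost you a week.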